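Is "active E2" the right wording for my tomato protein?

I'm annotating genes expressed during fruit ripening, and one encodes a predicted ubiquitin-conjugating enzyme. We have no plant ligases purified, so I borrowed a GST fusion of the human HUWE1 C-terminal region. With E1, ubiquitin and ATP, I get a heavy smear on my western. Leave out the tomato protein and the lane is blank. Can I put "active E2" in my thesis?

For now, write that conjugate formation requires your preparation and that its catalytic role is untested. Truncated GST-HUWE1 can give exactly this pattern with an E2 variant that has no catalytic cysteine and cannot carry ubiquitin. The evidence is slim and the mechanism unknown, but your blank lane cannot exclude it, since you took away the entire protein.

Two experiments would earn the stronger wording. First, mix your protein with E1, ubiquitin and Mg-ATP for up to ten minutes, leaving out HUWE1. Run half reduced and half unreduced. A thioester adds about 8.5 kDa and survives only in the unreduced half.

Second, replace the active-site cysteine with alanine, show that this version folds but won't charge, and run it beside wild type at the same concentration. A thioester plus a smear that needs the cysteine supports transfer. If both versions smear, yours may still be active. Try both with a compatible RING ligase, which depends on the E2's own chemistry.

If the gene resembles Ubc13, leave its variant partner out of the charging test, try ligase reactions both ways, and count single ubiquitin additions and unanchored chains as products.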